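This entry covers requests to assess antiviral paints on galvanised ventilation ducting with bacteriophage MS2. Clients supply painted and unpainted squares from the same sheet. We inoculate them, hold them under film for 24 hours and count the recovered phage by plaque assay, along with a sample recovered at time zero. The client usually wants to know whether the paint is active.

1. Run at least three sterile plastic dishes identically. Bare metal may remove virus itself, making active paint score zero.
2. Subtract mean log₁₀ titres per cm² to separate the losses. Time zero minus plastic is decay, and plastic minus unpainted is substrate activity.
3. If the metal is active, dry 75 µL on each surface in the cabinet for about three hours, then recover and titrate. Brief drying may remove the metal's effect.
4. Credit unpainted minus painted to the paint only if unpainted stays near plastic, because each virus and metal can behave differently.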